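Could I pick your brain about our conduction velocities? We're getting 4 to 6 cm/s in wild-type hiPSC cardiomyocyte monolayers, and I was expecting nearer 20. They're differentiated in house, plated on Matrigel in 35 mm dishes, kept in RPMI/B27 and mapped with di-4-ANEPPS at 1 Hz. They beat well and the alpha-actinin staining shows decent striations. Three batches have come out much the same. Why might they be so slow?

My best bet is immaturity. Cells kept in RPMI/B27 often conduct this slowly, especially before day 30, and can have good striations despite little available sodium current or junctional Cx43. I'd work through these:

1. Immature cells. Map at day 40 to 50, after two weeks with 100 nM T3 and 1 µM dexamethasone. Check that your maintenance B27 contains insulin.
2. Too many non-myocytes or a sparse sheet. Aim for over 85% cTnT positive by flow, using four days in glucose-free medium with 4 mM lactate if needed. Seed about 200,000 cells/cm², in a central spot if cells are scarce.
3. Late replating. Unpurified cultures dissociated after about day 20 may reconnect poorly. Replate on days 12 to 18 and let them age in the mapping dish, allowing at least 10 days before recording.
4. Recording conditions. Dishes cool quickly, so confirm 35 to 37°C at the cells, and map in Tyrode's with 1.8 mM calcium. Keep illumination brief, since di-4-ANEPPS is phototoxic.

Check temperature, pixel calibration and frame rate first, because that takes only an afternoon. Then look at the isochrones: smooth but crowded ones suggest immaturity or cooling, whereas ragged ones suggest gaps, non-myocytes or late replating.

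If pure, warm, older sheets remain below 10 cm/s, try a fatty acid maturation medium and map commercial cardiomyocytes alongside to separate culture from rig. Reaching 15 cm/s would be respectable.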